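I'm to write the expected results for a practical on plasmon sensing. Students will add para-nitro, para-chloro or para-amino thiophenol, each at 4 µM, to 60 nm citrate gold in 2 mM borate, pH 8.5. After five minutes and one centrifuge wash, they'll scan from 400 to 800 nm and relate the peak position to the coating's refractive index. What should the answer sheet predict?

The exercise treats the coating as a purely optical layer, but applying it also removes what keeps the particles separate. Once electrostatic repulsion falls far enough, a colloid clusters, and the colour change from that dwarfs the effect of a thin film.

All three thiols displace citrate, with unequal consequences. Nitro and chloro should stay red, peaking near 539 nm. Amino will rapidly precipitate the gold. Students who catch it turning violet could report an enormous refractive-index response, and slower ones will have hardly any peak.

I wouldn't have guessed that from solubility, since amino looks the most at home in water. The known trend is with the Hammett constant: electron-withdrawing substituents leave the surface more negative, probably by encouraging thiolate binding, while polar donors aggregate it. Amino sits at σp −0.66, and substituting hydroxy or methoxy wouldn't rescue the exercise.

I'll rebuild the set from strongly positive values, using nitro (0.78) and cyano (0.66), whose separate Raman bands also let us confirm each coating. The sheet will predict small shifts at most, and require red colour and absorbance matching a washed, uncoated control before any shift is interpreted.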